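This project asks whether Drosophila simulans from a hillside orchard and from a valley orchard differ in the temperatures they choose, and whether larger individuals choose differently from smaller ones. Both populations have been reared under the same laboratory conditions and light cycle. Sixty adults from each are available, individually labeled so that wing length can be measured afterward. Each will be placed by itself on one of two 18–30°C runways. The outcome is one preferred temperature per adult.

We will define preference as a single reading taken three minutes after release, subject to a timing check in this species. Individually tested laboratory fruit flies settle within about that time, and waiting 10–20 minutes changes the answer little. The conventional 20–30 minutes derives from group assays. Here it would occupy each runway for 20–30 hours, requiring either many more days or sessions long enough for the daily rise in preference to obscure an orchard difference.

1. **Apparatus.** Runways will have Fluon-coated walls and ceilings and will equilibrate for ten minutes. Lighting will be steady, with the room near 25°C and humidity at 50–65%. Any infrared thermometer will be checked against a contact probe.
2. **Timing check.** The evidence for three minutes is slim and cannot be assumed to cover this species. Spare flies from both orchards will be read at 3, 10 or 20 minutes, initially about twelve per duration, interleaved within the same hours. We will take 1°C as the smallest orchard difference of interest. If drift is appreciable on that scale, we will adopt the shortest duration at which readings level off. If the comparison is too imprecise to judge, we will add flies.
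3. **Schedule.** Each runway accommodates 120 ÷ (3 + 2) = 24 flies in two hours, including handling. We will test twenty per runway on three days, always in the same mid-afternoon window, alternating orchards. Should longer trials prove necessary, we will add days and keep the window fixed.
4. **Measurement.** Each adult will be left undisturbed until its reading, with no tracking. We will then retrieve it and recheck the gradient. Flies immobilized at the cold end will be flagged.
5. **Analysis.** We will regress preference on orchard, wing length, sex, runway and day, and report estimates with 95% confidence intervals, both with and without flagged flies.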